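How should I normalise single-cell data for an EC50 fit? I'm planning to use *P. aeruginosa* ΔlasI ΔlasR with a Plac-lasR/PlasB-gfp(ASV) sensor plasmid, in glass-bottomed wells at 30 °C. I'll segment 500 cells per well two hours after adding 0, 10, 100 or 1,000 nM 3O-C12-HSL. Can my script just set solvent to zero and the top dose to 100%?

Best answer: That scaling assumes that your sensor works, has finished responding and has reached its ceiling. Those properties belong to a construct, host and setup together, and often don't survive a change in any one. Normalising hides the trouble, because even a tiny or unfinished response gets stretched to 100%.

In your strain, all the LasR has to come from the plasmid. If it doesn't, you'll be fitting noise. If it does, early scoring can miss late responders at low doses and understate sensitivity, while an unsaturated top dose pulls the apparent EC50 downward.

These problems don't appear in every lab, so check them in yours before writing the script.

Start with the host. Plac-lasR can produce no measurable receptor activity in *P. aeruginosa*, probably because the lac promoter is too weak. Use ΔlasI with native lasR unless your double mutant passes a side-by-side test with solvent and 1 µM for about six hours. A glowing wild type won't settle it.

Next, image low and high doses for six hours or more before picking an endpoint. Despite its tag, GFP(ASV) can have a half-life around six hours, making it slow to level off and slower to clear.

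Finally, 1 µM may not be your ceiling. Pilot log-spaced doses from about 1 nM to at least 10 µM, keeping the solvent control. Set 100% from a confirmed plateau, and add plenty of doses near the observed midpoint for the fit.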